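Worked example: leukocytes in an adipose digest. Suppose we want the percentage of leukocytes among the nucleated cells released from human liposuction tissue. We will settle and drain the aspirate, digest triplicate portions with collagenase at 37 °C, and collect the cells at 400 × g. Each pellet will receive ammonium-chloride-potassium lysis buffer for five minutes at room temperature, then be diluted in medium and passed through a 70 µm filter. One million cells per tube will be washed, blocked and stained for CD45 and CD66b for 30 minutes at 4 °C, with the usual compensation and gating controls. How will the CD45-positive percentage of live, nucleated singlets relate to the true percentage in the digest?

The obvious reading is that the CD45-positive percentage will closely match the leukocyte share of the digest's stromal vascular fraction, meaning the nucleated cells that pellet while mature adipocytes float away. CD45 marks the leukocytes, and CD66b identifies the granulocytes among them.

Could the lysis buffer undo this by destroying nucleated cells along with the red cells? To shift the percentage much, it would have to remove many of them, and remove leukocytes and stromal cells unequally. Red cells burst quickly in ammonium chloride because their abundant anion exchanger and carbonic anhydrase drive rapid uptake of salt, followed by water. Nucleated cells load salt much more slowly and regulate their volume better, so five minutes at room temperature, ended by dilution, leaves the great majority intact.

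For a rough sense of scale, suppose that leukocytes make up 30 of every 100 cells and that the buffer kills a tenth of them while sparing everything else. We would measure 27 out of 97, or about 28%. Even this deliberately one-sided loss moves the result by only two points, comparable to the likely scatter among triplicate digests. Equal losses from both populations would not move it at all.

The obvious reading therefore holds. The CD45-positive percentage of live, nucleated singlets is a good estimate of the leukocyte percentage in the stromal vascular fraction, and we can report it as the mean and spread of the three portions.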